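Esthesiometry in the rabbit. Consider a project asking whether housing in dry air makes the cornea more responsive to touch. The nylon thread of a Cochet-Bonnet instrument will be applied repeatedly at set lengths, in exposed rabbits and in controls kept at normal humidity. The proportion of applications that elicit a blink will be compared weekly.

Record blinks during contact separately from blinks just after withdrawal. In male Wistar rats, one week after removal of both lacrimal glands, the dry eye blinks less than sham under a von Frey filament but often blinks on release. Merging the counts disguises a reduced pressure response as hypersensitivity. Whether this extends to rabbits, milder dryness or this instrument is not established, so compare groups each week with and without withdrawal blinks. If the answers match, state the rule and continue. If they differ, present both, and claim no hypersensitivity from the merged count alone.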